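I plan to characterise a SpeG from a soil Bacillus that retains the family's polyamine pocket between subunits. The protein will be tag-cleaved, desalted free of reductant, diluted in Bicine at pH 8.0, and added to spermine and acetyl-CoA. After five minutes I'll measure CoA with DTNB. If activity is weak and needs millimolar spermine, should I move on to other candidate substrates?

The usual worry with DTNB is background from reducing agents, but your desalting deals with that. I would look instead at the fact that your substrate is probably also a regulator, and the enzyme first meets it as timing begins. A protein that needs a ligand to settle into its active form may spend a short assay mostly in some other form.

In staphylococcal SpeG, polyamine orders an allosteric loop and changes subunit assembly, which may prime it. Starting without polyamine can understate its efficiency roughly a thousandfold. For your homolog this is only a suspicion, but you could end up rejecting its best substrate.

Before screening anything else, keep spermine with the enzyme through every dilution and start with acetyl-CoA. Dilute to 100 µg/mL in 4 mM spermine, then make a 40× working stock in 0.4 mM. Dilute that twentyfold into twice each test concentration, counting 10 µM final carryover. Pre-incubate 50 µL, extending the wait until rates stop changing, and add 50 µL of 2 mM acetyl-CoA. Run unprimed enzyme alongside under otherwise identical conditions. If handling is responsible, the primed enzyme should be faster and half-saturate at much less spermine.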